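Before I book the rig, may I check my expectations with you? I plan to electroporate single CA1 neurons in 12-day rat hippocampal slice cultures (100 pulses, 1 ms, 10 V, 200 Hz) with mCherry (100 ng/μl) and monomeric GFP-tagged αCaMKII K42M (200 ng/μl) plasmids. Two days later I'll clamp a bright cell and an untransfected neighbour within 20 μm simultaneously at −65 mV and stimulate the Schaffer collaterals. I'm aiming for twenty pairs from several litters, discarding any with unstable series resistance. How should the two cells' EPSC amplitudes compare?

K42M cripples ATP use by the kinase, but the subunit still assembles with native CaMKII, so in excess it acts as a dominant negative. CaMKII activity helps build and sustain AMPA receptor transmission, which is mostly what you record at −65 mV, and two days allows ample expression. Could electroporation or protein load alone weaken the cell's synapses? That would require lasting injury, but membranes reseal within minutes, and healthy neurons ordinarily tolerate two days of fluorescent protein with their EPSCs intact. Both cells also share the slice and stimulus. So I'd expect smaller EPSCs in the transfected cells, very roughly half their neighbours'. Individual pairs will scatter, but twenty should reveal it.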